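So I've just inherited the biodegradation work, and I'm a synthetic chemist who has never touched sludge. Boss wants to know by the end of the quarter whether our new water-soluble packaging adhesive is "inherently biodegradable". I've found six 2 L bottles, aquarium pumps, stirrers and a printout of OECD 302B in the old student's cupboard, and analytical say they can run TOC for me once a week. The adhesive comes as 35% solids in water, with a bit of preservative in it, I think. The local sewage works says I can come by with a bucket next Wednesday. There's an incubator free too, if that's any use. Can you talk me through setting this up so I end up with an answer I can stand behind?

Run the 302B, but also book respirometry at a contract lab now, extendable to 60 days. The 302B measures loss of dissolved organic carbon (DOC), so an adhesive can pass if it or its fragments merely stick to sludge. Oxygen uptake or CO2 shows real biodegradation. Ask for oxygen uptake and initial and final DOC in the same sealed bottles, with 100 to 500 mg/L sludge solids at 2.5 to 4 mg per mg test carbon. This variant isn't standardised. OECD 301F or 301B is the standard alternative, but uses less sludge, so failing it doesn't exclude inherent biodegradability.

Before Wednesday, make the mineral medium stocks in your printout and get preservative-free adhesive if possible, since biocide can cause a false failure. Have analytical measure its carbon before and after 0.45 µm filtration. If much is lost, it isn't properly dissolved, and you should rely on the contract test.

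Collect activated sludge from the aeration tank, wearing gloves and eye protection, and keep it aerated. Wash it twice by settling and decanting, measure its dry solids, and start that day.

Set up two adhesive bottles, two sludge-only blanks, one diethylene glycol reference, and one with both adhesive and glycol to reveal inhibition. I'd use 1.5 L each, with 0.5 g/L dry sludge and 150 mg/L DOC from each substance. That is about 0.33 g/L glycol, or 0.85 g/L wet adhesive if its solids are half carbon. Stir and aerate with humidified air in the dark at 20 to 25 °C, using the incubator only if it holds that range. Keep pH at 6.5 to 8 and dissolved oxygen above 1 mg/L.

Sample at the start, at three hours, twice weekly, and on days 27 and 28. Mark the liquid level after each sampling and top up evaporation before the next. Filter immediately through rinsed filters and freeze the filtrates for the weekly run.

Calculate blank-corrected removal against the three-hour value, reporting any earlier loss separately as likely adsorption. A clean three-hour result doesn't exclude later adsorption. The glycol must reach 70% within 14 days. Adhesive removal of at least 70%, backed by oxygen uptake or CO2 of at least 60% of the theoretical amount, supports your claim. Without that backing, call it elimination and say that biodegradation may be much lower. If the mixed bottle shows inhibition, repeat at 50 mg/L DOC with proportionally less sludge.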